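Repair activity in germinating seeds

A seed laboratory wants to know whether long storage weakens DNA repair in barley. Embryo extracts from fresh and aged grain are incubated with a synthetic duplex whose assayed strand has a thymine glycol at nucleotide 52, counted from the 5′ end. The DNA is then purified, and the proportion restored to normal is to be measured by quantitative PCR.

Thymine glycol only partly blocks copying, so a primer stopping short of it lets unrepaired strands masquerade as repaired. Extend the primer over the damage, placing an A opposite nucleotide 52 and its 3′ end opposite 51. Far from bridging the obstacle, this arrangement holds damaged DNA back by some five to six cycles. Amplify with non-proofreading Taq, because proofreading shrinks that separation to about one cycle. Since this placement is not established across sequences, compare primers ending opposite 53 through 50 on pure damaged and undamaged templates, keeping the widest separation with efficient control amplification.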